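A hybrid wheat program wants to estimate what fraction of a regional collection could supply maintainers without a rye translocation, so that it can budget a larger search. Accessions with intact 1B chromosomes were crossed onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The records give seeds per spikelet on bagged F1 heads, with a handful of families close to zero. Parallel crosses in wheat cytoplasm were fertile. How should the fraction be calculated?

The numerator should count nonrestoring alleles, so we must work out which observations identify one.

1. Write T for 1RS.1BL, which lacks Rf(multi), and B for the accession's 1B. The testcross T/T × B/B yields B/T plants in kotschyi cytoplasm.

2. Their seed set, y = seeds ÷ spikelets, reflects the whole plant, which received half its nuclear genes from the accession. One functional copy usually gives y near 2, against about 3 for full fertility, but it can give nearly zero in an F1. The cause is unknown, although background may contribute. Counting sterile F1s can therefore greatly inflate the numerator.

3. In wheat cytoplasm no restorer is needed. Those controls are fertile whether B works or not, so they cannot separate the possibilities.

4. We need to observe the same arm again, at the same dose and in the same cytoplasm. Crossing the F1 as female to the T/T maintainer achieves this, and any intact 1BS must come from the accession.

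5. Eggs transmit both chromosomes normally, giving half B/T and half T/T. Identify the B/T plants by markers or banding, because including their sterile siblings would halve the mean. Selfing is no substitute, since pollen lacking the restorer competes poorly and distorts the ratio.

6. Measure y on bagged heads of each carrier, alongside a single-dose restorer, the sterile tester and wheat-cytoplasm controls. Calculate R = mean y of carriers ÷ mean y of the single-dose control.

7. R near 1, the likeliest outcome, indicates a functional allele and removes the accession from the numerator. R near 0 counts only after confirmation in later backcrosses and with another tester.

8. With N accessions screened, C confirmed and U unresolved, the fraction in the sample lies between C/N and (C + U)/N.

Evidence on recovery is too slight to supply a correction factor, so retest every sterile family before setting the budget. C may well be zero.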